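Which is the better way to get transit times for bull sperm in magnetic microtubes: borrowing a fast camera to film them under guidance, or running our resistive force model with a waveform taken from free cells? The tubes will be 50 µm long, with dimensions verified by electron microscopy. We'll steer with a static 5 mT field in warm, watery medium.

**Best answer:** Uncertain geometry often spoils drag calculations, but you will have measured yours. The weak spot is carrying a stroke over from a free swimmer to a confined one. Tails bend differently when their loads and supports change, and a model that prescribes the motion excludes that response.

Your tube confines the head, and the field restrains the tube. The model could miss both a slowing from confinement and a gain from guidance, with no reason for them to cancel.

With 20 µm caps, a field like yours can add about 60% to speed at unchanged beat frequency, probably through a waveform response to restrained yaw. Fixed-beat calculations predict only about 5%. Longer tubes may respond differently, so borrow the camera. Capture three seconds at about 500 frames per second with the field off and on, and compare frequency and distance per beat separately. Base your transit times on forward progress at 5 mT.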